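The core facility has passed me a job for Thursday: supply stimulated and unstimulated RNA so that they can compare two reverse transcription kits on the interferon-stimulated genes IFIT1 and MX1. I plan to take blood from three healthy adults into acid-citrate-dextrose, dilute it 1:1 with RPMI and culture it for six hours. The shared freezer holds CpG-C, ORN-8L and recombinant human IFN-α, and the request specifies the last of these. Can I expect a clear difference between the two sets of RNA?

Those culture conditions ring a bell. In healthy adult blood handled this way, the oligonucleotides CpG-C and ORN-8L turn on mostly inflammatory genes and leave no evident interferon signature, even though both give one in isolated mononuclear cells. Not every lab sees the same thing, so if I were using either, I would first check it in blood and matched mononuclear cells, with the small-molecule agonist R848 as a positive control.

But I am adding interferon itself. The oligonucleotides have to activate Toll-like receptors and get cells to make interferon, whereas IFN-α acts directly on the interferon receptor. Whatever holds the oligonucleotides back, my experiment does not depend on them, and recombinant IFN-α does induce interferon-stimulated genes in healthy blood.

So I can expect the difference the facility needs. I will split each donor's diluted blood between IFN-α at our usual concentration and medium alone, and extract RNA at six hours. Each extract will be divided in two so that both kits get identical input. I am booking the donors for Thursday.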